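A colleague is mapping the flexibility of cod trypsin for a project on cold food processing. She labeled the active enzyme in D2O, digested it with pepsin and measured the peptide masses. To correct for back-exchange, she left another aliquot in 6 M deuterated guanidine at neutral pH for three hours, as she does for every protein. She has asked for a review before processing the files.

The control needs another look. Guanidine may not stop a protease immediately, and molecules that remain active may cut those already unfolded. For trypsin, this would remove peptides containing lysine or arginine, leaving them without a correction. No change to the quench can restore them.

She should remake the control in two tubes. In one, she should saturate the folded trypsin with a tight-binding active-site inhibitor and confirm inhibition by assay before adding any guanidine. The other gets solvent alone. Both then spend three hours at 25 °C in 6 M deuterated guanidine with reductant, at the deuterium fraction used for labeling.

The inhibited tube supplies masses for vulnerable peptides. A covalent inhibitor can hide the catalytic peptide at its usual mass, so the untreated tube supplies that value if the peptide survives.

Evidence for this problem is qualitative and comes from a different protease, so she should compare both tubes with her undeuterated reference. Loss of lysine- or arginine-containing peptides that the inhibitor prevents would indicate self-cleavage.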